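How inert is a little salt water? Researchers testing oral products deliver them in artificial saliva, yet even a salts-only recipe can make sheets of mouth cells release an inflammatory signal. The reason is unknown, but the consequence is general: a control that imitates a treatment can mask it.

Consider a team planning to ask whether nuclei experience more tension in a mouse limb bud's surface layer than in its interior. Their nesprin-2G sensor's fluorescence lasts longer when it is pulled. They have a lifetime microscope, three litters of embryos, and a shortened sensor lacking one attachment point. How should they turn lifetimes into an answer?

The natural zero is again something manufactured, which may contribute a signal of its own. For saliva, read shortened sensor, and for inflammation, longer fluorescence. Subtraction could make both layers seem tension-free. And unlike saliva, a truncation cannot be diluted.

Such controls usually fade faster than their sensors, but in mouse limb buds this one fades more slowly, on evidence from a single laboratory.

The team should compare both averages with the sensor's donor fluorophore alone, which should last longest, and verify that the control sits correctly and reads alike in both layers. The fastest glow, probably the tissue's own, should be estimated field-wide and excluded. Once they confirm that a relaxing Rho-kinase inhibitor shortens the intact sensor's lifetime, they can compare that sensor between layers, embryo by embryo.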